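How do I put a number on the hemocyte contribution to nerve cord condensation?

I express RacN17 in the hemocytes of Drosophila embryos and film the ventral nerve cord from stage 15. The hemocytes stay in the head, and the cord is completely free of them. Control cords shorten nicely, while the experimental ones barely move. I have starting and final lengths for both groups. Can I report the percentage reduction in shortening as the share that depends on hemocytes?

Best answer: Those hemocytes in the head are still alive and secreting collagen IV. You have deprived the cord of its main collagen source while overloading the front of the embryo. Such embryos develop gut herniation and deformed cords, and they condense less than embryos with no hemocytes at all. Your percentage would overstate the requirement, so get it from embryos in which the cells are eliminated.

1. Use a serpent allele that prevents hemocyte formation. An early hemocyte-specific GAL4 driving UAS-hid is an alternative, but it needs its own validation. Include a GAL4-independent cord marker and a marked homolog to identify control siblings.

2. Stain a parallel collection for hemocytes at stages 13–14 and again later. Count survivors everywhere, especially in the head. This is the crucial check, because the cord is bare whether cells are absent or trapped. If possible, confirm reduced collagen IV on the cord and no anterior buildup. If cells persist, strengthen expression or report partial depletion, which probably underestimates dependence.

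3. Look for herniated guts and kinked or severed cords from the first frame onward. Report their frequencies and analyze affected embryos separately.

4. Record length and tail position every few minutes. At matched ages, compare both the rapid tail-to-head phase, lasting about three hours from stage 15, and the following nine hours of slower, symmetric shortening.

5. Calculate S = (initial length − final length)/initial length. The proportion lost without hemocytes is 1 − S(depleted)/S(control). This covers all their functions, including corpse clearance.

Evidence on the size of the bias is too thin to let you correct your existing number, but you can check its direction by filming both genotypes together. Your RacN17 movies remain useful for asking where matrix must be deposited.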